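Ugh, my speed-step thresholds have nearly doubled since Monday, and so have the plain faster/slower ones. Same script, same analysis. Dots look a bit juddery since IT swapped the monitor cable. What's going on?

The new cable has probably forced a lower refresh rate, such as 30 Hz instead of 60, which would explain the judder and both thresholds rising.

1. Check the refresh rate and resolution in the display settings and restore Monday's values. If they aren't offered, get the old cable back or use a suitable DisplayPort cable without adapters.
2. If those are right, log a few hundred flip intervals to look for dropped frames. Turn off mirroring and variable refresh, and check that vsync is on and the cable goes into the graphics card.
3. Recheck luminance calibration, then rerun one familiar block.

Set aside the sessions since the swap, because speeds and durations may have been wrong, and make the script abort if the measured refresh rate is unexpected.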